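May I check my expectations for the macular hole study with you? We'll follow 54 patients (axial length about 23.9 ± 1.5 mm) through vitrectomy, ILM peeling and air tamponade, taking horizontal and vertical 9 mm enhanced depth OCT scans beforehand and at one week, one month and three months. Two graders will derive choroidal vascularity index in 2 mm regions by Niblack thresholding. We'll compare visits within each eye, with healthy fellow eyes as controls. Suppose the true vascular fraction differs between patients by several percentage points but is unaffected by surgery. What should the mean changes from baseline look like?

The index begins as light passing through the ocular media and retina, and ends as the fraction of choroidal pixels classed as dark, so surgery could alter it optically without changing any vessels. Residual air is one route, but by one week it has usually gone or shrunk above the visual axis in a seated patient. It should cost you an occasional scan rather than shift the whole cohort.

The open hole also transmits extra light to the choroid, which disappears on closure. However, a hole of roughly 0.4 mm occupies only a fifth of the central region, and Niblack's threshold follows local brightness and contrast, cancelling much of the effect. A one-point regional shift would require about five points of misclassification beneath the hole. Any residual bias should be small and confined to the centre.

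Expect mean changes near zero at one week, one month and three months, in both operated and fellow eyes. Stable differences between patients cancel when each eye is subtracted from its own baseline. If individual changes have a standard deviation of roughly two percentage points, the means for 54 patients should usually lie within about half a point of zero, with no consistent trend.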